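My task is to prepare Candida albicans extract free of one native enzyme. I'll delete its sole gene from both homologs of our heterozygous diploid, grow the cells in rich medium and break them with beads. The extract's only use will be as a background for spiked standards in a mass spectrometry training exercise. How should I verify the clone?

I'll be recovering cells after a potentially harmful edit, which can favour those with extra changes that relieve it. Plasmids encoding phage defences can emerge from cloning with unplanned mutations, possibly because working copies harm the host.

Candida nulls can likewise all carry extensive loss of heterozygosity, perhaps because it permits survival. To claim dispensability or explain a phenotype, I'd need whole-genome comparison with the parent and control edits.

But this extract only has to lack the enzyme. My clone may well become homozygous elsewhere, and that cannot restore a coding sequence absent from both homologs. I'll confirm the junctions by PCR, check that an internal product appears from the parent but not the clone, and make the extract.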